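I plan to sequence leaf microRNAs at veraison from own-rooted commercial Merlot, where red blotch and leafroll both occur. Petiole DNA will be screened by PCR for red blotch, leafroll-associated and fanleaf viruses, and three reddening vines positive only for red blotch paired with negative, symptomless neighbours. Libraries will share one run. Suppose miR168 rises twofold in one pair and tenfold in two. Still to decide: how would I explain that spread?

miR168 regulates AGO1 and often rises during viral infection, so it is tempting to read the spread as differences in red blotch titre or time since infection. That depends on red blotch being the only relevant difference within each pair. Could the screen have missed something?

As planned, it would. Red blotch has a DNA genome, but the leafroll-associated viruses and fanleaf virus are RNA viruses with no DNA stage. PCR on petiole DNA will be negative for them whether they are present or not. "Positive only for red blotch" therefore says nothing about leafroll, which occurs in this vineyard and also reddens Merlot leaves. Choosing red vines may even favour mixed infections, and a symptomless neighbour could be infected but not yet showing it at veraison.

This could plausibly produce a spread of this size. Leafroll viruses encode silencing suppressors and could alter miR168 themselves. Co-infection in two diseased vines could give the tenfold rises, while hidden infection in one control could raise its baseline and shrink that pair's ratio to twofold. Sharing a sequencing run does nothing to remove either effect.

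The fix is to extract RNA and screen all six vines by RT-PCR, with positive controls and a plant RNA control, before making libraries. If the libraries already exist, I can map their reads to grapevine viruses and look for broad siRNA coverage. I should also examine normalised miR168 counts vine by vine, to see whether the odd pair has a low infected value or a high control, and measure red blotch titre by qPCR.

I could not yet attribute the spread, or even the whole rise, to red blotch. Undetected leafroll is a leading candidate and must be tested first. Only if the vines are clear by an RNA-based test should I turn to titre, infection age and ordinary vine variation.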